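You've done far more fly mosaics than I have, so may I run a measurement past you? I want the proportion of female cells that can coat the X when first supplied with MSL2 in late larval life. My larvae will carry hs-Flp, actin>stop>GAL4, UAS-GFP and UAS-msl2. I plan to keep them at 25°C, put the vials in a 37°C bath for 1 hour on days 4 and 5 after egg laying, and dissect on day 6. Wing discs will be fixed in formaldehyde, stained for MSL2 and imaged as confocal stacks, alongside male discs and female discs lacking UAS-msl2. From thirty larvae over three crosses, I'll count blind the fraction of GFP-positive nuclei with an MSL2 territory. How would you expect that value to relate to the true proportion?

The antibody reports where MSL2 is concentrated, so I ask what else could make a territory. Without productive assembly with roX RNA, I would expect weak diffuse staining or scattered puncta, possibly some at heterochromatin. Those could fool a loose scoring rule, but your male discs show what a proper domain looks like, and females lacking the transgene set the background. Both roX genes are intact, so the RNA needed for coating can be induced.

Could a real territory have formed too early? hs-Flp can leak at 25°C, and an early excision would leave a clone that had carried MSL2 for days. However, two hour-long shocks should flip a large share of the disc, whereas leak usually gives occasional clones. If late initiation were impossible, I would see a few coated patches in a broad field of GFP-positive, uncoated nuclei. Leak might add a few percentage points, as a rough estimate, but could not produce widespread coating. Unshocked siblings would show its size.

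What could hide a territory? GFP reports GAL4 activity, so I need MSL2 to follow it. I am assuming the usual construct without the untranslated-region sites through which Sex-lethal represses msl2, which is worth confirming. The last cells to flip then have about a day to accumulate protein and coat, so I expect only a modest shortfall from lag. One or two days also leaves little time for coated cells to be outcompeted.

I would expect your fraction to be a reasonable estimate of the true proportion, perhaps slightly low, and probably high in absolute terms. Score against the male pattern and check staging as you go: at 25°C many larvae pupariate around 120 hours, so although the shocks delay them, you may need to move the schedule earlier to dissect wandering larvae.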